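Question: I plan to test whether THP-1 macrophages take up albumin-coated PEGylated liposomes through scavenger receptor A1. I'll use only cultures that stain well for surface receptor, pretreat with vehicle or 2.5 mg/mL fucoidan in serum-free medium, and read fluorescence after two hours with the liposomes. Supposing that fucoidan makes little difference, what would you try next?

Best answer: The usual suspect is poor receptor expression, but your staining covers that.

Look instead at your reliance on a single blocker, whose side effects are inseparable from its intended effect in a two-group comparison. Ferrostatin-1, for example, blocks an oxidative form of cell death, but can also lower prostaglandin release from healthy cells, possibly by removing peroxides needed for synthesis. Release then looks more dependent on that death pathway than it is.

With fucoidan, the known bias is towards missing a contribution. In serum-free RAW 264.7 macrophages, a saturating dose boosts uptake of protein-free polymersomes of differing surface chemistries. The effect is unexplained and may not extend to your system, but if it does, it could cancel real inhibition.

So repeat with four groups: bare and coated liposomes, each with and without fucoidan, all on washed, serum-free cells. Subtract cell-only background, calculate treated over vehicle medians per replicate, and test the interaction on log fluorescence. Similar rises give no evidence of recognition. If only the bare signal climbs, blockade may be masked, and you should try a blocking antibody before abandoning the receptor.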